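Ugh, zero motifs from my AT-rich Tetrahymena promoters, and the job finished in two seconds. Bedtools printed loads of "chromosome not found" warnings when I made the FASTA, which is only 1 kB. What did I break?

Almost certainly the chromosome names in your BED file don't match those in the genome FASTA. Bedtools skipped every interval it couldn't place, so the motif finder got next to nothing. A 1 kB file holds only a promoter or two, so this run says nothing about your biology.

Run samtools faidx genome.fa, then compare the output of cut -f1 genome.fa.fai | head with cut -f1 promoters.bed | sort -u | head. The names must match exactly, and bedtools by default reads the FASTA header only up to the first space.

If you see different naming schemes, the annotation and genome probably come from different sources or releases. Tetrahymena has older scaffold assemblies, a newer chromosome-level macronuclear assembly and a separate micronuclear one, and NCBI uses its own accessions. Download the macronuclear FASTA and GFF from the same release and rebuild the BED. Only rename things if you know the assembly is identical, because otherwise you'll silently extract the wrong DNA. If the names look the same, check the BED for stray spaces or quotes with cat -A, and delete and regenerate the index in case it's stale.

Rebuild with bedtools flank using -l 500 -r 0 -s and the new chromosome sizes, trim anything overlapping a neighbouring gene, and run getfasta with -s and -name. You should get no warnings, and grep -c '>' promoters.fa should roughly match your gene count. Expect about 50 kB per hundred full-length promoters. BLAST one back to confirm it sits upstream of the right gene.

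For the rerun, give STREME a few thousand other Tetrahymena promoters, extracted the same way, as the control. With DNA this AT-rich, a uniform background mostly returns runs of A and T. Go easy on low-complexity masking too, since it can remove much of your real sequence.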